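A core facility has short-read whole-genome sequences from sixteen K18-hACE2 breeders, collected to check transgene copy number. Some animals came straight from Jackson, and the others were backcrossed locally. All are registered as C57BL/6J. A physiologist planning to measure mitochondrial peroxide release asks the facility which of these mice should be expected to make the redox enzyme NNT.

Genomic reads are sampled from the chromosomes an animal actually inherited. K18-hACE2 began on C57BL/6J × SJL/J, so each Nnt copy could be deleted, as in C57BL/6J, or intact, as in SJL/J. Neither purchase nor backcrossing guarantees which remains. Each mouse therefore needs its own call.

Exon 2 occurs in both alleles, whereas exon 9 occurs only in the intact one. After confirming that your exon 9 lies within the deletion, count read pairs with exact 31-base matches to each exon, counting each pair once.

Let N be an animal's exon 2 count, and let r be the exon 9 to exon 2 ratio in similarly sequenced intact homozygotes. Two intact copies predict about Nr exon 9 pairs, one predicts Nr/2, and none predicts zero.

Clear support for both exons thus identifies a carrier, which should make full-length NNT. A zero indicates homozygous deletion, and no full-length protein, only if a heterozygote would have been detected, so require Nr/2 to comfortably exceed five. Confirm borderline calls and zygosity with PCR that distinguishes both alleles.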